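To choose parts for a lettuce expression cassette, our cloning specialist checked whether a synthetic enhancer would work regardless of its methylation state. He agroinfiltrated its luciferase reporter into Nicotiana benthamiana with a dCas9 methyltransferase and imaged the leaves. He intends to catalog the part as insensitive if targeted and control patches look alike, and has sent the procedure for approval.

That label could end up on a part that needs methylation, because the leaf may have supplied it already. Before approval, he should also target dCas9-TET1 to remove methylation, trying central and terminal guides individually against scrambled-guide and dead-TET1 controls in the same leaves. Dimming only with active, targeted TET1 reveals dependence. Host methylation remains an inference, so he should verify the baseline and the edit by bisulfite sequencing. If the enhancer is saturated, he can test addition in methylation-free budding yeast, where a negative would not certify it for lettuce.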